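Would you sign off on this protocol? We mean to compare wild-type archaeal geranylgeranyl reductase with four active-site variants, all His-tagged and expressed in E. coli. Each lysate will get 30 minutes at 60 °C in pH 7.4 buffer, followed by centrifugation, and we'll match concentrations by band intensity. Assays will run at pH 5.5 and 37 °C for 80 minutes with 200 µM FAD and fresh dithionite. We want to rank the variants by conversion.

Most people would ask whether the proteins will be short of flavin, but your added FAD takes care of that.

What stops me signing is that the samples are equalised first and moved to different conditions afterwards. Matching holds only while the material stays in solution. Any later insolubility undoes it without altering the numbers in your notebook, and lost protein then passes for poor catalysis.

You would match neutral heat supernatants and compare them in acid. The heat-enriched reductase largely precipitates at pH 5.5, so even your wild-type reference is likely to read low. I can't say whether the variants would suffer equally, and if they don't, your ranking could partly reflect solubility. The finding has little evidence behind it so far, and subtle heat injury and aggregation with host molecules are both only candidate causes.

Purify all five on cobalt or nickel resin without heating, since the affinity-purified reductase tolerates this acidification. Wash at neutral pH, elute at pH 7.4, and match the eluates. Bring them to pH 5.5 only in the reaction mixture, and verify that pH. Because the variants are untested, hold a sample of each at assay concentration for 80 minutes at 37 °C, centrifuge, and compare soluble and pelleted protein by SDS-PAGE. Start ranking once all five stay dissolved and the wild type converts a known substrate.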